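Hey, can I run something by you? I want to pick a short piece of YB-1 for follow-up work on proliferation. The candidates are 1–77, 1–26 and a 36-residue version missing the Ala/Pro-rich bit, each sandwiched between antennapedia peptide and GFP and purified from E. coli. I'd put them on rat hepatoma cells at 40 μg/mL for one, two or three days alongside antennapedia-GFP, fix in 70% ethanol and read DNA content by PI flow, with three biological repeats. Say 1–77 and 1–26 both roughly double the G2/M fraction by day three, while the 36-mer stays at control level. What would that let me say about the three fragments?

Let's start with how much of each protein we're adding. GFP dominates the mass, so the fusions run from roughly 32 to 37 kDa, and 40 μg/mL gives us about 1.1 to 1.3 μM. That spread is small, and the inactive construct sits between the two active ones.

Could the 36-mer simply be getting in less well? To turn a doubling into nothing, we'd probably need severalfold less protein inside, unless the response has a very sharp threshold. All three carry the same entry peptide and bulky cargo, and both a shorter and a longer insert work. A selective delivery failure is possible, but nothing here points to it. We can check cheaply by looking at GFP in live cells, since ethanol fixation largely destroys that signal.

Now we compare timescales. With a cycle of roughly a day, moving G2/M from, say, 15% to 30% over three days is quite feasible. Antennapedia-GFP covers the carrier and culture ageing. With normal singlet gating, we're seeing more cells with 4N DNA, although PI won't separate G2 from mitosis or failed division.

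So we can say that 1–77 causes G2/M accumulation, that residues 1–26 are sufficient to reproduce it in this fusion, and that the 36-mer has no detectable effect under these conditions. That points to the Ala/Pro-rich N-terminal sequence as the active part, though one dose doesn't establish equal potency. We'd take 1–26 forward and use cell counts to measure how much it slows proliferation.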